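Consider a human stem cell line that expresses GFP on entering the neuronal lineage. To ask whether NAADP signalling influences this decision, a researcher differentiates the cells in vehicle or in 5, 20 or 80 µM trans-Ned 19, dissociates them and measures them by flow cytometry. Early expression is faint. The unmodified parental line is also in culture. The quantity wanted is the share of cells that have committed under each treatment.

Begin with what a threshold promises. If uncommitted cells have normally distributed signals with mean m and standard deviation s, a threshold at m + 2.58s wrongly admits 0.5% of them.

Now add trans-Ned 19, whose fluorescence can enter the GFP detector even with UV excitation disabled. Suppose it moves the mean to m + d. The old threshold then lies only 2.58 − d/s standard deviations away. When d equals s, that distance is 1.58, and the calculated error rate is about 6%. Because d can grow with concentration, unchanged cultures can appear reproducibly more neuronal.

Restoring the promised error rate requires moving the threshold with the negatives. Real distributions may also broaden or skew, so use measured percentiles. Differentiate parental cells in vehicle and at 5, 20 and 80 µM, matching timing, dissociation, washes and acquisition. Take each sample's 99.5th percentile as the threshold for reporter cells under that treatment alone.

No general value of d exists, and the underlying observation is one laboratory's. If the parental distributions coincide, the four thresholds reduce to one.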